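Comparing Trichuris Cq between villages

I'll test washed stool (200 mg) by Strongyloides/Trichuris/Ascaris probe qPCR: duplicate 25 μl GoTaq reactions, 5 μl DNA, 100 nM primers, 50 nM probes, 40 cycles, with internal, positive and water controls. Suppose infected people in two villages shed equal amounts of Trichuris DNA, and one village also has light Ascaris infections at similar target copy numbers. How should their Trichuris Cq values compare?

Ascaris amplification draws on the same polymerase and nucleotides as Trichuris amplification, so competition is possible. It matters mainly when one target is far more abundant and reaches plateau before the other crosses threshold. Here their copy numbers are similar, and each has its own primers and probe. At 100 nM, the primers cap each product at about 2.5 pmol, which consumes only a few percent of a typical nucleotide supply. A one-cycle delay would require halving the accumulated Trichuris product by threshold, which is unlikely with so little competing material.

The Ascaris label could bleed into the Trichuris channel, but with calibrated, distinct dyes and the probe formulation of GoTaq, this should be negligible at similar signal strengths. Washing removes free DNA along with inhibitors, and tough Trichuris eggshells limit extraction. Those losses should apply equally to both villages under the same processing, with the internal control flagging unequal inhibition.

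Trichuris Cq values should therefore be essentially the same in the two villages. Any shift caused by light Ascaris coinfection should fall within ordinary technical variation, roughly half a cycle, although endpoint fluorescence might be slightly lower.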